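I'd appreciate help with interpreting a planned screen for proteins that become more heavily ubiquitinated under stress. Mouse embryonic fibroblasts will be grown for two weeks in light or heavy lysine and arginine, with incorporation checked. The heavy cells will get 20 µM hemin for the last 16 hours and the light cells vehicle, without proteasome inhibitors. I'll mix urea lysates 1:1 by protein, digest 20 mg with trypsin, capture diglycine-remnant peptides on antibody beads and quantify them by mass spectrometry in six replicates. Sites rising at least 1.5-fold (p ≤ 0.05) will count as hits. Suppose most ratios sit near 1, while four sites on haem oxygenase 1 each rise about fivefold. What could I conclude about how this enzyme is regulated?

Consider what a fibroblast experiences when hemin arrives. Haem enters, binds the repressor Bach1 and promotes its removal, while oxidative stress stabilises Nrf2. Haem oxygenase 1 is a principal target of this switch. Its transcript rises within the first few hours, and protein accumulates thereafter. By 16 hours, the heavy cells probably contain many times more enzyme than the light cells, with roughly tenfold or more being quite plausible.

Each new enzyme molecule sits on the endoplasmic reticulum and faces some chance of being ubiquitinated. The diglycine ratio measures the total amount of modified peptide, which is the amount of enzyme multiplied by the fraction modified. Mixing lysates 1:1 equalises total protein but does not equalise this protein, and ratios near 1 elsewhere show only that the mixing was sound. Fivefold induction would explain the whole result, and that is well within the expected response. Four sites rising by the same factor is also just what a change in abundance would produce.

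A second consideration is that, without proteasome inhibition, modified molecules are continually being degraded or deubiquitinated. Their level at harvest is therefore a standing pool, and cannot by itself show faster tagging or destruction. This limits claims about turnover, although induction is the much larger issue here.

The supportable conclusion is that hemin-treated cells contain about five times more diglycine-modified haem oxygenase 1, most likely because they have made more enzyme. The result does not show that stress targets it for ubiquitination. Keep an aliquot of each mixed digest before enrichment, quantify the enzyme's unmodified peptides, and divide each site ratio by that protein ratio before calling hits. A fivefold protein increase would mean unchanged modification per molecule, while a twentyfold increase would mean a fourfold fall. Only a protein increase below about 3.3-fold would leave these sites above the 1.5-fold threshold.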